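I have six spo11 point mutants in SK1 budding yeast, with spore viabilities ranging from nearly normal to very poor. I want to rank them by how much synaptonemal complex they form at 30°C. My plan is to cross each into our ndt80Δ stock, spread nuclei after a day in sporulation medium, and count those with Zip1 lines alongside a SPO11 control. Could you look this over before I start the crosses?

Skip those crosses and compare isogenic homozygous diploids with NDT80 intact. A long arrest can take a severe hypomorph from rare partial synapsis to some synaptonemal complex (SC) in nearly every nucleus, probably because weak Spo11 keeps cutting. Other alleles barely respond, so identical treatment can reorder your mutants. The SPO11 control changes too little to warn you.

Match stages by staining instead. Pilot each strain hourly from 3 to 7 hours at a steady 30°C, and harvest when Red1-positive nuclei and SC peak. Stain for Red1 and Zip1, choose at least 100 nuclei by Red1 alone, and scan extra spreads if they are scarce.

Score zero or one Zip1 line as no SC, two or more as partial, and lines throughout as full. Report (partial + full) / Red1-positive nuclei and full / (partial + full), then check the order at adjacent time points.

The distortion is known from long, cold arrest in a slow background. Its size in SK1 is unsettled, and finding it would require arrested and NDT80 cultures side by side.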